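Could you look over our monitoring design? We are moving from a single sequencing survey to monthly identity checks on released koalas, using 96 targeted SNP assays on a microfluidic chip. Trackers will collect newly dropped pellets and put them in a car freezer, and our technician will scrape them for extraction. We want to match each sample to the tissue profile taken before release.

Your records could show koalas as absent when their samples were simply too incomplete to match, because scraping frozen pellets can lose most loci. A different instrument still needs recoverable host DNA.

Have trackers shake each fresh pellet in the extraction kit's starting volume of lysis buffer, washing every side while keeping it whole. They should remove it and immediately freeze the liquid at −20°C. Extract that liquid alone within a month. Performance on your chip needs confirming, so compare a few washes with their tissue profiles for completeness and agreement.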